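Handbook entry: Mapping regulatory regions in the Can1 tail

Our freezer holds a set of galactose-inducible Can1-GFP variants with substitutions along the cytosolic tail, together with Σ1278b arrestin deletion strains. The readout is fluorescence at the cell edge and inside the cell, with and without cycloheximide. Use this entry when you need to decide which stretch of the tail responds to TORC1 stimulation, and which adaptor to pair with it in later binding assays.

1. Grow cultures in pH 6.1 minimal medium whose only nitrogen is 10 mM ammonium sulfate. Here the cycloheximide response requires Bul1/2. Proline offers lower basal TORC1 activity, but allows internalisation without Art1 or Bul1/2, so a variant missing its adaptor site could look normal.
2. Exclude arginine, lysine and histidine, and complement auxotrophies genetically. Substrates can expose the Art1 site and misdirect your map.
3. Follow galactose induction with an hour in 3% glucose, so that Can1 reaches the surface.
4. Apply 50 µg/mL cycloheximide for three hours, keeping untreated controls because variants may differ at baseline.
5. Divide mean membrane intensity by mean internal intensity. A drop indicates endocytosis.
6. Verify that unaltered Can1 responds in wild type and art1Δ but not bul1Δ bul2Δ. Only then shortlist resistant variants for Bul binding assays.
7. Stimulate any proline-grown cultures with ammonium instead, in a ypt6Δ background, so that recycling cannot conceal uptake. Avoid cycloheximide there. Its adaptor-independent effect rests on few data, but you can check it in the triple mutant.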